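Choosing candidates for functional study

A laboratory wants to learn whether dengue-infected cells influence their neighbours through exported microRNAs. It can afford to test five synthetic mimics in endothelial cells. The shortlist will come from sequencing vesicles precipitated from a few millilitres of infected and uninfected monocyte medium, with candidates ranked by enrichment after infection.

RNA precipitated from infected medium comes from both vesicles and virions, and flavivirus virions are the more easily disrupted by heat. Unless they are removed, a top candidate could be a virion-associated host RNA, which no viral read filter will recognise.

A sound shortlist therefore begins at the bench. Clarify the medium (5,000 × g, 1 hour, 4°C), supply RNase A at 1 U/mL without detergent, and only then incubate for an hour at 56°C. Heating exposes viral RNA, but traces persist unless the enzyme is present. Centrifuge again (3,000 × g, 15 minutes, 4°C), precipitate the supernatant, and dissolve the drained pellet in strong denaturant. Process uninfected medium identically, or the ranking will partly reflect handling.

Because the procedure rests on West Nile virus, dengue requires a pilot showing that plaques and viral RT-PCR signal disappear while intact vesicles remain. Some cargo may be lost selectively, so compare several host RNAs in treated and untreated control preparations before ordering mimics.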